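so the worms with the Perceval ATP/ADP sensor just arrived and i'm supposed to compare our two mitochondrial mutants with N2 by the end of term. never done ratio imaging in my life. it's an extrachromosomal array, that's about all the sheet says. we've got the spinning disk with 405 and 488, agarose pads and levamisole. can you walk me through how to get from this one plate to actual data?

Start by crossing the array into both mutants, since that takes two to three weeks and you can learn the imaging meanwhile. Ask the sender for the background, promoter and Perceval version.

- Secure the strain. Pick fluorescent L4s onto several plates at 20°C and freeze a stock. Keep picking every generation, because arrays get lost.

- Cross N2 males to sensor hermaphrodites, then fluorescent sons to each mutant. Let fluorescent F1s self, single about 20 fluorescent F2s and genotype for homozygotes. Keep a wild-type sibling line too. For mitochondrial DNA mutations, the mother must be the mutant.

- Mount fluorescent day-one adults, picked as L4s the day before because the mutants may develop slowly. Use 2% pads and 1 to 5 mM levamisole, and image at a fixed time within ten minutes, as contraction and hypoxia affect ATP. If readings drift, try 10% pads with polystyrene beads instead.

- At 20x or 40x, take sequential 488 and 405 images through the same green emission filter, around 525/50. The default 405 preset probably uses a DAPI filter, so change it. Start at low power and 100 to 300 ms, avoid saturation, then lock the settings.

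- Do a pilot with 10 mM sodium azide, which should lower 488/405. Also image nonfluorescent siblings of each genotype, because gut granules glow at 405. Measure outside the gut if you can.

- Collect 15 to 20 worms per genotype on each of three days, alternating genotypes.

- In Fiji, draw the same region on both channels, subtract background from each and divide mean 488 by mean 405. Higher means higher ATP/ADP. Plot one value per worm and treat days as your replicates.

The main trap is pH, since acidification also lowers the ratio. Ideally, cross in a pH reporter such as pHluorin in parallel. If time runs short, RNAi in the sensor strain gives a preliminary comparison without crosses, provided the tissue isn't neuronal.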